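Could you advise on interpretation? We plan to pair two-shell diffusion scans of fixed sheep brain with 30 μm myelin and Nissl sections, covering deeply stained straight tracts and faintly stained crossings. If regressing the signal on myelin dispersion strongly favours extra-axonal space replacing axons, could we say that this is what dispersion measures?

Your samples differ in a second respect that influences the readout, and such a trait can earn strong support for the wrong explanation. In protein trees, slowly evolving sequences can form a well-supported group, probably because they retain ancestral residues, whether or not they are close relatives.

Your second trait is myelin density. The crossings stain faintly, so the dispersion slope will include the effect of having fewer axons, and a real link to orientation could be missed.

I wouldn't make the claim yet. The two explanations predict similar anisotropy and differ chiefly by a slight change in the spherical mean. In macaque white matter, density can contribute enough of that change to win outright. I suspect the same in sheep, but you need to check.

Fit each shell's mean and anisotropy on density and dispersion from both stains simultaneously, centring them and including an intercept. Compare the winner with that from dispersion alone. If density was responsible, the adjusted mean slopes should approach zero and orientation dispersion should take over.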